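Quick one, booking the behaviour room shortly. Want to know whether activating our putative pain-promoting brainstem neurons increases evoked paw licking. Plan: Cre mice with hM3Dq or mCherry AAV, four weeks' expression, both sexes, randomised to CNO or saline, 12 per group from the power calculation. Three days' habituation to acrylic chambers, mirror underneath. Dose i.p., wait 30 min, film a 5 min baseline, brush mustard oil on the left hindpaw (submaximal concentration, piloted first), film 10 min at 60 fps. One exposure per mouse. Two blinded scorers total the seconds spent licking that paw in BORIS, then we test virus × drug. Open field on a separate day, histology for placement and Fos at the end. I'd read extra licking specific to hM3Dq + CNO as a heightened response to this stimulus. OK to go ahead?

The way this could mislead you is if hM3Dq mice given CNO licked more for some reason other than a stronger response to mustard oil, so I looked for routes to that result.

CNO can convert to clozapine and alter behaviour, while surgery or receptor expression could change sensitivity on its own. The mCherry and saline groups cover those possibilities, and the virus × drug interaction is the right test. Activation might also cause licking or grooming without any stimulus. Your baseline is filmed after dosing, when CNO should already be acting, so that would be visible before the oil goes on.

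A real effect could be hidden if licking were already at its ceiling, but you are piloting a submaximal concentration, which also shows that topical application gives a measurable response. Brainstem activation could cause freezing or running that competes with licking. The open field and baseline footage should reveal a large motor effect, and such competition would tend to reduce licking rather than create the increase you are looking for. A single exposure avoids carryover from sensitisation or desensitisation.

The measurement itself looks suitable. The mirror and 60 fps video should let scorers tell which paw is being licked, and recording at about 35 to 45 minutes after injection falls within the expected period of CNO action. Histology checks placement, with Fos supporting activation. The design cannot separate the chemical from the brushing, or stronger sensation from a stronger urge to attend to the paw. However, you only claim a heightened response to this stimulus, which requires neither distinction. Nor are you claiming that these neurons are normally necessary for the response.

I am fairly confident that the remaining risk of a misleading positive result is low, so book the room and go ahead as planned. Extra licking after application that is specific to hM3Dq plus CNO, supported by the interaction, would justify the reading you propose.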